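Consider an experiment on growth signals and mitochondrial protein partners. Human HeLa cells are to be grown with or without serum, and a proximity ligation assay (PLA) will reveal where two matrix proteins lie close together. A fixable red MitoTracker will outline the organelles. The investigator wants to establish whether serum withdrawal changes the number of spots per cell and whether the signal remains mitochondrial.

Number and position are best assigned to different coverslips. Taking both from stained cells risks undercounting, because MitoTracker-loaded samples show fewer spots in bench experience. That experience comes from CM-H2XRos and an IF1 and β-F1-ATPase assay in HCT116 cells, and other targets and lines should not be presumed safe. The size of the drop is unknown, and it may reflect the dye, unequal imaging depth, or both. Separation is a practical precaution whose benefit to the counts is unproven.

Seed duplicate sets for each condition, and load one with dye before fixation. Carry both through the assay together, alongside dye-free controls that omit a primary antibody.

Image unstained cells through their full depth and make maximum projections. Apply a single threshold derived from the controls, then divide total spots by nuclei. Examine stained cells in individual planes, as projection produces false overlap. Where mitochondrial content differs, also report mean spots divided by mean content.

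The effect of serum is then judged from the unstained set, and location from the stained set.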